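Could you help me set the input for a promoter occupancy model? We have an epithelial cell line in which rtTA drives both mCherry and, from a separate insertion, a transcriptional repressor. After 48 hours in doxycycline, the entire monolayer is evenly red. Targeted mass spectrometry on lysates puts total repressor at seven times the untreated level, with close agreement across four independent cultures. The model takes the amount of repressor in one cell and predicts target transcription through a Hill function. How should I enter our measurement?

First find out how many cells contain the extra repressor. The red signal establishes that rtTA works throughout the dish, but a second construct can be transcribed, translated or degraded differently from cell to cell. Lysis erases those differences, however precise the spectrometer is.

1. Immunostain the repressor in treated and untreated cultures, using the same culture age, doxycycline dose and 48-hour exposure. This is the step that matters most.
2. Locate cells by Hoechst so that dark ones enter the count. Keep the brightest below saturation and subtract background from each.
3. Plot the intensities. If the entire distribution moves up together, enter sevenfold. If only part moves, draw a cutoff from the untreated cells and record the fraction above it, f, for each culture.
4. Calculate the responders' level as R = [7 − (1 − f)r]/f, where r is the other cells' level relative to baseline. If f were 0.3 and r were 1, responders would sit at 21-fold while the typical cell had not changed.
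5. Bootstrap over cultures and repeat with higher and lower cutoffs. Compare R with the images, allowing for the difference between nuclear and total repressor.
6. Evaluate your Hill function, H, for each population and report fH(R) + (1 − f)H(r). In the example, even complete silencing in responders would remove only 30% of transcription, whereas H(7) might predict near shutdown.

The calculation assumes comparable cell sizes and starting levels. Faint induction missed in the other cells makes R too high, while unresponsive material present in the lysate but absent from your counts makes it too low.

If no antibody works, call the measurement a culture average and show predictions over a range of f. Little is known about how often a protein departs from its reporter this way, so your line may well prove uniform.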